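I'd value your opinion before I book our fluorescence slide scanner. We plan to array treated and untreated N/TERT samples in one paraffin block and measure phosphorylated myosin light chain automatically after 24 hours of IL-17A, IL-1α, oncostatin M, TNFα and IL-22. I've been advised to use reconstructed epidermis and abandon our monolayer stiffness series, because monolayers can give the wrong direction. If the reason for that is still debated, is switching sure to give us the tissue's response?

Yes. Measuring in stratified tissue works whichever explanation is correct, because you no longer infer its response from another model. It gives you phosphorylation, which is only a proxy for force.

With your cells and cytokines, myosin light chain phosphorylation falls in reconstructed epidermis at 24 hours. In monolayers it rises, on gels from 0.5 to 50 kPa, so your stiffness series would not recover the tissue's direction. Arraying and scanning the samples changes none of this.

Allow about two weeks to grow the tissue, plus sectioning. Treat with 10 ng/mL of each cytokine, fix overnight in 4% formaldehyde, and embed treated and control pieces together. Cut at 5 μm and retrieve in 10 mM citrate, pH 6.0, at 95°C for 30 minutes. Stain for the mono- and diphosphorylated forms, expecting weaker cell outlines after treatment.

Leave junction damage and nuclear YAP out of your myosin score, since both increase in either model. Book the scanner, and set it to compare background-subtracted phospho-myosin intensity per epidermal field.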